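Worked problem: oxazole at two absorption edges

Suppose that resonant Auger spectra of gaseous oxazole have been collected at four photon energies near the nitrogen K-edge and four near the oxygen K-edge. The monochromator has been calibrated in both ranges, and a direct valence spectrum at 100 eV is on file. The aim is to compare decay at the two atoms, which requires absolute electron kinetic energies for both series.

Two edges mean different core-excited states, each driving the nuclei in its own way. A valence band may thus keep its vibrational profile at one edge and lose its recognisable origin at the other. Anchoring both series to the first apparent line could introduce a false difference of a tenth of an eV or several.

Find the best-preserved envelope separately for each edge. After fixing the 100 eV scale with the adiabatic origin, bring the spectra to a common resolution and overlay corresponding isolated one-hole bands, adjusting only intensity and position. Prefer the band that deforms least and retains a measurable peak throughout. A rounded but stable maximum serves better than a narrow line of uncertain identity.

Give this maximum its own direct-spectrum binding energy, BE_ref. With its observed position KE_ref, shift each spectrum by Δ = (hν − BE_ref) − KE_ref.

Too little evidence exists to predict the best band, so the overlays must decide. An origin that stays clearly identifiable remains valid. If every band deforms, use off-resonance spectra or a calibrant gas measured under identical analyser settings.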